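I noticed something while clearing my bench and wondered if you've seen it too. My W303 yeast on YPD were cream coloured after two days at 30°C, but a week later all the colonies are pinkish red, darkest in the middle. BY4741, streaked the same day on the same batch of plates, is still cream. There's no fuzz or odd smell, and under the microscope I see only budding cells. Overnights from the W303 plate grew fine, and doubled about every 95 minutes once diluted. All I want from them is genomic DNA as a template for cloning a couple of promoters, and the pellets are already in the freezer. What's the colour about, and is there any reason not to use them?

That colour is normal for W303, and your pellets are fine to use. Standard W303 carries ade2-1, which blocks adenine synthesis. Once the cells use up the adenine in YPD, they switch on the pathway and accumulate an intermediate that forms a red pigment in the vacuole. The colony centres are oldest and run short first, so they are darkest. BY4741 has a working ADE2 gene and stays cream.

Extract the DNA as usual, even if the pellets are pink. Two things may be useful:

- W303 differs from the S288C reference in places, so a mismatch in a cloned promoter may be a real strain variant. Check your primers and clones against a W303 sequence, or use BY4741 DNA if you want the reference versions.
- If you'd like cream colonies in future, add about 40 mg/L adenine sulfate to the YPD, or up to 100 mg/L for plates you plan to keep.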